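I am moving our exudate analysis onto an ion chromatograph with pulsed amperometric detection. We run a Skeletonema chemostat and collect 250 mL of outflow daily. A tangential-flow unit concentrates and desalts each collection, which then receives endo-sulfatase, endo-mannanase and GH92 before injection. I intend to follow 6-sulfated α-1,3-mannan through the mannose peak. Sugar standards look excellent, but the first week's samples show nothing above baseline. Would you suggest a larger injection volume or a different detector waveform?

I would change the sample preparation first. No detector can see a product that was never made, and these enzymes can be entirely inactive in concentrated, desalted diatom exudate. Your analytical column comes after digestion, too late to help. Mark the first week as inconclusive and proceed as follows.

Put a preparative anion-exchange column ahead of the digest. On the first run, collect NaCl steps and acid-hydrolyze a little of each to see where the mannose-rich material emerges. A 1.35 M wash followed by a 2.5 M elution is a reasonable first routine. Desalt what you collect.

Split this material between live and heat-inactivated enzymes, using 0.01–0.1 mg/mL of each in 10 mM MOPS at pH 7.5 with 0.5 M NaCl and sea salts.

Next, make sure you are watching the right peak. Your three enzymes yield mainly mannose-6-sulfate, which does not run with mannose. Add an exo-acting mannose-6-sulfate sulfatase before injection, because the endo-sulfatase will not do this job. Dilute samples and standards alike to a salt level your instrument tolerates. For independent confirmation, fluorophore-assisted electrophoresis should show oligosaccharides after the endo-enzymes and the sulfated monomer once GH92 has acted.

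Build your calibration from pure mannan digested with all four enzymes, and subtract the inactive-enzyme peak area from each sample. Pass a known mass through the preparative column too, anticipating that about four-fifths will come back. Divide the mannan mass in the eluate by the measured recovery fraction and by 0.250 L to get the outflow concentration. Weighing isolated polymer would tend to underestimate it badly.

Finally, challenge each blank day by spiking mannan into purified sample and into buffer. If the sample gains less, clean it further. If the gains agree, report this particular mannan as not detected. The case for purification rests on sparse, qualitative evidence, so run one collection both ways to learn how much it matters for your strain.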